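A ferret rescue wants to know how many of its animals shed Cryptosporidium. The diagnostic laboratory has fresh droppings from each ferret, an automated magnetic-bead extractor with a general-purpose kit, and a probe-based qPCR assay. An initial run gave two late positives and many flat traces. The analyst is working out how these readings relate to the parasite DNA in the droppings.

Each PCR cycle ideally doubles the target, so a delay of d cycles leaves an apparent fraction of 2^(−d). Fecal material carried through extraction can impose such a delay. Six cycles makes a target look about sixtyfold scarcer, and a light infection disappears.

To measure d, add equal amounts of foreign control DNA to extract and water reactions in one run, then subtract the mean water Ct from the extract Ct. Above 1 means inhibition, and above 3 means strong inhibition.

To reduce d, exploit solubility: lipids dissolve in chloroform:methanol, while DNA largely does not. Working in a hood, shake 100 mg of feces with 1 mL of the 2:1 mixture, centrifuge, and discard both liquids. Dry all the solids at 40°C until solvent-free, then start the kit. In cat feces, this saves around three to four cycles, roughly tenfold in signal.

That benefit is unconfirmed for ferrets. Use paired aliquots to verify that d falls and known positives come up no later. Dilute or repurify any negative extract that remains inhibited.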